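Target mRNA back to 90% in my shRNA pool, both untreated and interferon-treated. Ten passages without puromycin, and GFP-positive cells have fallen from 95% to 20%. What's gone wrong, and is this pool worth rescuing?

Most likely, cells expressing little or no hairpin have taken over without puromycin, especially if the knockdown slows growth. With only 20% still expressing, even a strong knockdown would leave bulk mRNA at 80 to 85%, close to what you see. The other possibility is that the cells kept the vector but silenced it, which is common with CMV promoters.

I wouldn't rescue this pool if you have an early vial or virus left, because reselection can favor cells that have adapted to losing the target. Your options, in order, are these:

- Thaw an early vial, let it recover for a day or two, and reselect at your kill-curve dose, often 1 to 2 µg/mL. Maintain it at half to full dose.
- Transduce fresh cells alongside a new control pool, which takes about two weeks.
- If this pool is all you have, sort the GFP-positive cells or reselect for about a week, treating the control pool the same way. Use it only if both GFP and knockdown return.

The quickest useful check is GFP in your non-targeting pool at the same passage. If it has stayed high, the hairpin probably carries a growth cost, so move to a dox-inducible vector and use a second hairpin to confirm that the cost is on-target. If it has fallen too, suspect silencing and consider an EF1a or PGK-driven vector. To be certain, run genomic qPCR for the vector on sorted GFP-negative cells, where its presence means silencing and its absence means untransduced cells took over.

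Next time, freeze plenty of vials straight after selection, use each thaw for about five passages, and check GFP with every experiment. Drop puromycin a day or two before assays, and confirm knockdown with and without interferon. Treat recent negative results from this pool as uninterpretable, since most of those cells probably had no knockdown.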